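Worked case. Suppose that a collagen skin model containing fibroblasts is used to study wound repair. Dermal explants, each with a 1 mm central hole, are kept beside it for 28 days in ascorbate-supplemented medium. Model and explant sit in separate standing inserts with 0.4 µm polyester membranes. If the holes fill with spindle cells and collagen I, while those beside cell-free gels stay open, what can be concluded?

Begin by noticing that the new cells are identified only by where they are found, although a similar, mobile population has lived nearby for weeks. Location establishes ancestry only if nothing can have moved in. Where that is untested, immigration and local growth can give the same picture.

In this case there are two possible parents for the tissue in the hole, the explant and the model. Both supply spindle cells that make collagen I. Assigning it all to the explant could overstate its healing and suggest a secreted repair signal where none exists. The result therefore shows that co-culture promotes filling, with contact not excluded.

The alternative is a practical possibility. Fibroblasts from collagen-based skin can reach a neighbouring insert in some three weeks, despite 0.4 µm membranes, and envelop what lies there. They might crawl along the shared floor, but the route has not been established. The evidence is qualitative and varies between laboratories, so each setup needs its own check.

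To go further, make the model with fibroblasts that stably express a fluorescent protein. Include wells with an empty second insert, where any cells would demonstrate crossover. A clean blank cannot clear the other wells, because an explant might attract cells. Inspect weekly, and image every hole before disturbing it, using the model and unexposed explants as references. Credit the filling to the explant only where its cells lack the label.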